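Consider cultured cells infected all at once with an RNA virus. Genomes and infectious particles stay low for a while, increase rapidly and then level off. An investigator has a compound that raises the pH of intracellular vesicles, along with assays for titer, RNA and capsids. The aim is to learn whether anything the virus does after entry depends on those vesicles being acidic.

Most people would add the compound after adsorption and measure final yield, reasoning that a drug present at every stage tests every stage.

Yield, however, is production accumulated over time. Production at time t can depend both on the stage of infection and on the length of exposure, t − a, where a is the time of addition. With a fixed at zero, rapid growth is only ever observed in cells long exposed to the drug. If cells compensate, or if the sudden shift itself does the harm, yield can be normal although fresh treatment would sharply reduce it. Neither mechanism is established, and the frequency of this behavior is unknown. Extra replicates and assays leave a unchanged, so the experiment must vary it.

1. Measure a single-cycle curve to locate the exponential rise.
2. In separate cultures, set a just after adsorption, before the rise, midway, at its end and on the plateau. Sensitivity can disappear within a sixth of the cycle, so space starts closely.
3. Match medium changes in controls and harvest together. Sample at each addition to separate arrest from loss.
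4. Compute E(a) = log10(treated/control) for titer and RNA. A later value well below E(0) marks a sensitive window.
5. Isolate entry by binding virus in the cold, warming briefly with drug and washing it out. Slow entry can explain a temporary lag.
6. Within the window, examine empty and full capsids on gradients, maturation cleavage on gels and replication sites by double-stranded RNA staining. Check translation and compare with a replication inhibitor before blaming assembly.
7. Measure vesicle pH there under both schedules. Reacidification only after prolonged exposure supports compensation. Repeat with a mechanistically different inhibitor.

It follows that E(0) near zero leaves the question open. Dispensability requires E(a) near zero throughout, with neutralization verified.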